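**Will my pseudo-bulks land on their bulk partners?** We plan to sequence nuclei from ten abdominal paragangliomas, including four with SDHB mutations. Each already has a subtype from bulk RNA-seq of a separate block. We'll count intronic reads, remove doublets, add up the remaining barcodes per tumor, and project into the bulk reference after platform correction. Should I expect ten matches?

**Best answer:** You're counting on disassembly followed by addition to return what you started with. That works when every component keeps its original weight in the total. It becomes unreliable when you sample a different spot, recover some components better than others, or measure only part of each one's contents.

You have all three: separate blocks, nuclear extraction, and nuclear RNA in place of whole-cell RNA. Expect most pairs to sit together, but a tumor yielding many normal nuclei may slide toward references with similar stroma or infiltrate. Altered cell proportions are probably the reason. You could easily mistake that for two subtypes coexisting in one patient.

Odd as it sounds for a whole-tissue reference, make your main pseudo-bulk from neoplastic nuclei only. Call them with markers plus inferred copy number, and remember that sustentacular cells go out with the other normal cells. Sum raw counts, note each tumor's neoplastic fraction, and process this set and your original one separately.

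People's results with this are mixed, so score both against your ten partners. Where the versions conflict, look at which normal population was plentiful, and prefer the neoplastic-only assignment unless your paired data favor pooling.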